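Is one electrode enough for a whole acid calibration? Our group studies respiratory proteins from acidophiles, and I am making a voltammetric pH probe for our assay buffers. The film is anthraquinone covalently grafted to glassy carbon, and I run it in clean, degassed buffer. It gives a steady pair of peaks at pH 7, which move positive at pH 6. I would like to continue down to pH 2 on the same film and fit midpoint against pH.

Yes, one film is the normal way to do this.

The case that calls for more caution is a redox protein adsorbed on an electrode or held against it. Such a protein can lose its signal irreversibly at a pH where it stays folded in solution, apparently because the surface alters its structure. That is when you would spend a fresh film on every harsher pH. Your signal comes from anthraquinone, a small molecule with no fold to lose, and your cell contains no protein. You can run an ordinary calibration.

1. Prepare buffers from pH 7 to 2 at similar ionic strength, with enough buffering capacity to hold the pH at the electrode. Measure each with a calibrated glass electrode at your working temperature.

2. Keep removing oxygen, since its reduction can overlap the quinone wave. Cycle the film in the first buffer until successive traces overlap.

3. Move through the series with that same electrode. Rinse it with the next buffer, let the response settle, and record at one modest scan rate throughout.

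4. Subtract the baseline and estimate each midpoint as E = (Epa + Epc) / 2, where Epa and Epc are the anodic and cathodic peak potentials. If the peaks are widely separated, lower the scan rate and check that their average holds steady.

5. Fit E = a + b × pH. For two protons accompanying two electrons, expect a slope near −59 mV per pH unit at 25 °C. Grafted layers can depart somewhat from that, so use your fitted slope and inspect the residuals for curvature.

6. Repeat a buffer at the end as a routine check on drift, including that of the reference electrode. Then obtain unknowns from pH = (E − a) / b, staying within the calibrated range.

Additional electrodes will tell you how reproducible your grafting is, and each of them can be taken through the complete series.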